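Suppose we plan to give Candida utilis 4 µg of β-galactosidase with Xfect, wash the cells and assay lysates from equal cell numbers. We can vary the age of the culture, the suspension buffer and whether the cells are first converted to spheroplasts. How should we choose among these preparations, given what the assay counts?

Washed cells carry internal activity I and surface activity S, so the assay reads T = I + S. Trypsin before lysis removes S, leaving I.

If the wall excluded the enzyme, intact cells would have I = 0. Yet Xfect delivers into them, and spheroplasting barely changes T, although wall-bound enzyme might conceal a difference in I.

Buffer and culture age do change the reading: T(early-log, salt-free MES) ≈ 2.5 × T(standard PBS). We therefore choose intact cells below OD600 1 in salt-free 10 mM MES, pH 6.0, and measure I after trypsin.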